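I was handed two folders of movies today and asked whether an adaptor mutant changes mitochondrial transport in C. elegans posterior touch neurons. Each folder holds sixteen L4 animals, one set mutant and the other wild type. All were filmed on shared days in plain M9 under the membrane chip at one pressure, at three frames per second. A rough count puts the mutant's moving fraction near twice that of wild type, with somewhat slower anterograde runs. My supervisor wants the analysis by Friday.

More movers with slower anterograde runs is what levamisole can produce. At 3 mM it roughly doubles the moving fraction in these neurons, even under a membrane, so it misleads when one group gets it and the other does not. These worms were all in plain M9, under the same chip at the same pressure. There is no drug to account for, and I can run the ordinary genotype comparison.

First I will have the filenames coded so that I score blind. I will take the same stretch of axon and the same recording duration from every animal.

I will count a mitochondrion as moving if it covers at least 0.6 μm over five frames. As always, I will check that stationary ones wobble less than that and that the small, faint movers show up equally well in both strains.

For each worm, I will divide the number moving by the total. I will keep the raw counts too, since having fewer stationary mitochondria would also raise that fraction. Flux per hour per 100 μm will be 100 times the number moving, divided by the product of hours filmed and micrometers observed. I will split flux and speed into anterograde and retrograde values and give each measure its own plot.

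The animal is my unit of replication. With only two groups, I can compare the fractions by Welch's t-test and report the difference with its confidence interval. Flux tends to be noisy, so an inconclusive result there will not mean that it is unchanged.

If the rough count survives careful scoring, I will report on Friday that the mutant has a higher moving fraction and slower anterograde transport under drug-free restraint. The movies I have are suitable, and I need no additional immobilization groups.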